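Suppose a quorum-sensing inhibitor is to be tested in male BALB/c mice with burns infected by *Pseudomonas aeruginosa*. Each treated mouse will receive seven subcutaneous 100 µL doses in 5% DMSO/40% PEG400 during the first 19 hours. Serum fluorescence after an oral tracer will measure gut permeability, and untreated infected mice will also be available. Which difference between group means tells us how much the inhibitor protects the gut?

A treated mouse receives fluid, solvents and drug. Let U be mean permeability without injections. Let F be the reduction from fluid, S the further reduction from solvents, and D the further reduction from drug. The expected means are:

- Untreated mice give U.
- Identically dosed saline gives U − F.
- Vehicle gives U − F − S.
- Drug in vehicle gives U − F − S − D.

Untreated minus treated therefore equals F + S + D. In this model, expect F + S to be about half of U, so the difference is large even when D is zero. Vehicle minus treated isolates D, the drug's effect in this formulation, provided volume, site and schedule match.

How the benefit divides between F and S isn't established. Changing solvents would leave F in place, so first run the three drug-free groups with enough mice to detect a meaningful shift. Untreated minus saline estimates F. Saline minus vehicle estimates S, without revealing its mechanism. Try another vehicle if S is large enough to matter, and in every case report the inhibitor's effect against matched vehicle.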